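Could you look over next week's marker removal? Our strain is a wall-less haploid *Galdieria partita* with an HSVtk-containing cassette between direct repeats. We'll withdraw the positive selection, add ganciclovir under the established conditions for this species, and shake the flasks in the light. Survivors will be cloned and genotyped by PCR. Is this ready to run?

With any selection that must kill, I check which host it was established in, since a change of host can leave the unwanted cells dividing. That happens when ganciclovir is taken into CAT–HSVtk *Cyanidiococcus*. For reasons still unknown it barely inhibits growth, so one uses 10 µg/mL 5-fluoro-2′-deoxyuridine, with killing by day 7 and recombinants around day 21.

You aren't changing hosts, though. *G. partita* is the very species in which ganciclovir is known to work, and its failure elsewhere is no reason to replace it. Go ahead with your usual dose and schedule, isolate the survivors, and confirm excision with flanking and cassette-specific primers as planned.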